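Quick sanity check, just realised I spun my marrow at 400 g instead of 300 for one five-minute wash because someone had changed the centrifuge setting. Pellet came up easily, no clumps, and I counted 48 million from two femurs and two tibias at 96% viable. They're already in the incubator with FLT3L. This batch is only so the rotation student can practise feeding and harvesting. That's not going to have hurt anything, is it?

No, that won't have hurt them. Five minutes at 400 g is a routine spin for mouse marrow, and plenty of protocols use it as standard. Your 48 million cells at 96% viability is a healthy result from four bones, so carry on with the usual feeding and harvest schedule.

It's worth telling the student that FLT3L cultures normally show a lot of cell death in the first few days, so they don't blame the spin or their own technique.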